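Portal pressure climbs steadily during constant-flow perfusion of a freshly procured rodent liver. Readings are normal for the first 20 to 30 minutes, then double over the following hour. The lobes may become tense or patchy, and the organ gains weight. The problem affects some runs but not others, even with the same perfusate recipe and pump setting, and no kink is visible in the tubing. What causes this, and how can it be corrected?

The likeliest cause is small air bubbles or particles progressively blocking the sinusoids. Prewarm and filter the perfusate, fit a bubble trap just before the cannula, and heparinize and flush promptly at procurement.

Next is obstructed outflow as the liver settles, so check this first by repositioning the lobes and venous cannula and lowering the outlet. A uniformly tense liver whose pressure promptly falls had a drainage problem, whereas persistent pale patches suggest emboli.

If neither fits, suspect hypoxic swelling or a contaminated circuit. Confirm oxygenation and a pH near 7.4, and replace the tubing. Should it recur, switch to constant pressure at about 8 to 10 mmHg to limit damage. Exclude livers that stay swollen from functional analyses.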